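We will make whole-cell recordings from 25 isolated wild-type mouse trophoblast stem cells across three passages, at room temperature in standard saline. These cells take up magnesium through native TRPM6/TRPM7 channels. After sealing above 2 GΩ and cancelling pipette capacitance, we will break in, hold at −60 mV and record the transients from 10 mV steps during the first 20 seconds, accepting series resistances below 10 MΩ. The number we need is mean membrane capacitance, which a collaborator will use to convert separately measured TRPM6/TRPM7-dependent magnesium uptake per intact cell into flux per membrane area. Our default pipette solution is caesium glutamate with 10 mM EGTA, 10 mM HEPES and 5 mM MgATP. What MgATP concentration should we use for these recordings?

The number I need is capacitance, so MgATP matters only if it changes the membrane area or my ability to measure it within 20 seconds. The tempting thought is that magnesium and MgATP inhibit TRPM6/TRPM7, and that I should lower the concentration to preserve their activity. But uptake is measured separately in intact cells, which never see my pipette solution. The bilayer has essentially the same capacitance whether these channels are open or shut.

Could their conductance distort the transient? If I assume a cell of 10 to 20 pF, then 10 MΩ of series resistance gives a time constant of 100 to 200 µs, which ordinary fast sampling resolves. With a membrane resistance of 1 GΩ, the uncorrected charge estimate is about 2% low. Even at 200 MΩ it is about 10% low, and the standard calculation corrects this using the steady current from the same step. At −60 mV, external divalents keep inward TRPM6/TRPM7 current small, and a 10 mV step stays far from the steep outward part of the curve. Removing MgATP would only encourage a conductance I have no use for.

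Could the solution change the area before I finish? Small solutes exchange through such a pipette over tens of seconds, and ATP more slowly, so dialysis will be incomplete. Millimolar MgATP is close to what the cytoplasm already contains, and I expect roughly half a millimolar of free magnesium, also near physiological. EGTA binds magnesium weakly while keeping calcium low, which works against a burst of exocytosis. Membrane turnover of even a few percent per minute would shift the area by only about 1% in my window, and early swelling would mostly unfold existing membrane.

That folded membrane counts towards capacitance, which is appropriate for flux per membrane area. The cells are isolated, so coupled neighbours cannot inflate the value, and pipette capacitance is already cancelled. If cell-to-cell variation is around 30%, 25 cells give a standard error near 6%, larger than any effect I can reasonably expect from MgATP.

Nothing here gives me a reason to alter the solution. I will keep 5 mM MgATP and record as planned.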